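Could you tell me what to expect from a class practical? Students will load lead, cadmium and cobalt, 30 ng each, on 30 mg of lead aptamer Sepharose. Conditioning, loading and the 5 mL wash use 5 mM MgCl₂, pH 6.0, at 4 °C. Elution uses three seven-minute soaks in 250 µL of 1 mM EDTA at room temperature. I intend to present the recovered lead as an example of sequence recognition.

Overloading is the usual fear with such small cartridges, but 30 ng of lead is far below their capacity of roughly 250–600 ng.

Your interpretation does assume that the rest of the solid contributes little, and large surfaces can gather trace solutes through many weak attractions. That requires a liquid in which those attractions are effective. In dilute HEPES or sodium chloride they are, and DNA sorbents then retain divalent metals with little regard to sequence.

Your cold magnesium medium and 5 mL wash, though, are conditions in which unrelated DNA yields only about a tenth of the lead. The ordinary reading therefore holds. Tell the students to expect about 80% of the lead in the eluate, with under 15% of the cadmium and cobalt. Run the practical as written, and present it as recognition.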